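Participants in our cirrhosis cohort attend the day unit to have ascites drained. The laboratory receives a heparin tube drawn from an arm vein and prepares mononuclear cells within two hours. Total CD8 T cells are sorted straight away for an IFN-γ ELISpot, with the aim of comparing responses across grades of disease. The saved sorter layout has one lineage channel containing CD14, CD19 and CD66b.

1. Keep the saved lineage channel, because the starting material is freshly drawn blood. CD14 needs separating when CD8 cells come from sites such as liver or the ascitic fluid itself, where myeloid contact can leave it on vigorous cytokine producers. Circulating CD8 cells rarely carry it, so little is lost here.

2. Apply Fc block and stain promptly. Sorting before any culture avoids prolonged incubation with monocytes, during which T cells could gain CD14.

3. Draw lymphocyte and strict singlet gates, then collect viable, lineage-negative cells expressing CD45, CD3 and CD8. This keeps monocytes and their conjugates out of the collection tube.

4. Rerun a small aliquot and plate equal viable numbers, since differences in purity or input would alter spot counts. Include unstimulated wells to show baseline secretion, and compare the disease grades normally.

5. Review the layout only if the project starts using drained fluid or biopsies. Groups disagree on how plentiful CD14-bearing T cells are in tissue, so check fresh material with a separate CD14 stain first.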